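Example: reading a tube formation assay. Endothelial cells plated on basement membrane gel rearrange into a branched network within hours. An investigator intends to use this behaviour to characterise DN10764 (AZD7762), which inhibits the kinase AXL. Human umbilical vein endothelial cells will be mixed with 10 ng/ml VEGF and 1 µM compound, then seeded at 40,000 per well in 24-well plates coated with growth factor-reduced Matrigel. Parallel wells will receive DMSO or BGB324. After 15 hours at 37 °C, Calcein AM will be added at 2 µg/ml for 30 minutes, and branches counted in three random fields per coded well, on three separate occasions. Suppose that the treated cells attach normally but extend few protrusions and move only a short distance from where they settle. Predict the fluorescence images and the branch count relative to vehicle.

I want to know whether the two sets of wells would be counted on equal terms. Seeding 40,000 cells on roughly 2 square centimetres puts neighbours about 70 µm apart. That exceeds the diameter of a rounded cell, so connections require extension and movement. Poorly motile cells will not simply form a continuous sheet that could be mistaken for a network.

Could staining differ? Calcein depends on esterase activity and intact membranes, and this compound also inhibits checkpoint kinases, so toxicity might dim some treated cells. To distort the count, however, the loss of signal would have to hide whole cords, and these cells are making few protrusions to begin with. Normal attachment also argues against selective loss during staining. Vehicle cells gather into bright cords while treated cells stay scattered, so fluorescent area would be a poor comparison, but branch counting avoids that problem.

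I expect DMSO wells to show a connected green mesh around dark spaces. Treated wells should show scattered, rounded green cells and small clumps, with occasional short stubs and few junctions. Their branch count should be far below vehicle. That would demonstrate impaired network formation, although it would not by itself identify AXL as the responsible target.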